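Anyone tracking cell clones by sequencing would assume that stricter matching to the reference genome gives truer counts. But a large clone's reads share one flanking sequence and can all fail the cutoff, possibly because that sequence differs from the reference. The clone simply disappears.

Likewise, cut a protein blot down to the predicted size of claudin-23 and you may find nothing. In colon cells this junction protein can run several times larger, probably because it stays assembled. Twice, an expectation hardened into a rule turns something present into something apparently absent.

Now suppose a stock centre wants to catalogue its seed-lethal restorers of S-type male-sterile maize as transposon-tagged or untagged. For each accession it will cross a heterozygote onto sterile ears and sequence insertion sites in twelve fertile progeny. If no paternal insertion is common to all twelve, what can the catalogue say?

Look at how the negative is produced. Anything short of a full score is discarded, and a true case that scores imperfectly goes with the rubbish. Twelve of twelve is our cut membrane, and the causal insertion may lie just beyond its edge. The catalogue would undercount tagged alleles, so it cannot yet say "untagged".

Here, though, we must explain a real absence. New mutations at many loci restore S-cytoplasm pollen, and only restored pollen sires offspring. A fertile plant may therefore carry a different restorer from its father's, which no extra sequencing will change.

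The centre should retain insertions found in ten or more plants, and confirm the missing ones by PCR. It should then cross each noncarrier to an S-cytoplasm heterozygote of that accession, counting the exception against the insertion if about half the kernels are defective, and excusing it if they are normal.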